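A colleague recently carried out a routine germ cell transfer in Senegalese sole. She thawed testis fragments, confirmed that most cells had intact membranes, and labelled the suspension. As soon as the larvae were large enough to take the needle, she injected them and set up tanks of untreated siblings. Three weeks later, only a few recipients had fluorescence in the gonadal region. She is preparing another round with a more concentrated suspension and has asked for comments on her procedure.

The first thing to change is the age of the recipients. Her cell checks and controls were sensible, but she injected while the larvae were still pelagic. The usual argument for doing so is that young fish are less able to reject a graft. In sole, however, such larvae yield around one positive in ten or fewer, while those entering metamorphosis yield nearer one in four. The advantage is gone as metamorphosis ends, possibly because the gonad admits cells for only a short period.

For the repeat, she should hold the dose steady, rear the larvae at 22 °C and prepare for the tenth day after hatching. Daily inspection will show when they approach 5.2 mm and start to transform. She should keep those showing early eye migration and pass over fully settled ones. The wait has no evident survival cost.

After three weeks, she should again score positives as a share of larvae examined, with survival listed separately. Support for the exact timing is slim, so small groups injected on neighbouring days would help her refine it.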